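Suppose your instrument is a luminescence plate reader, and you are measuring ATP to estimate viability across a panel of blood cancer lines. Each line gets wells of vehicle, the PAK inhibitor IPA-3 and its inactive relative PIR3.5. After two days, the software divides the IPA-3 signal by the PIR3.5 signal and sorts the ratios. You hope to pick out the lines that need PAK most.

A compound that spares PAK can still kill cells, and how much it kills depends on the line. Wherever PIR3.5 is toxic, your denominator collapses and the line looks deceptively resistant. So normalize each compound to vehicle, line by line, at 5, 10 and 20 μM with density and timing fixed. Keep PIR3.5 as a comparator only where it leaves viability nearly unchanged. Elsewhere, report its toxicity and infer nothing about IPA-3's mechanism. To establish dependence, reproduce the killing through comparable PAK suppression with an unrelated inhibitor or genetic depletion.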